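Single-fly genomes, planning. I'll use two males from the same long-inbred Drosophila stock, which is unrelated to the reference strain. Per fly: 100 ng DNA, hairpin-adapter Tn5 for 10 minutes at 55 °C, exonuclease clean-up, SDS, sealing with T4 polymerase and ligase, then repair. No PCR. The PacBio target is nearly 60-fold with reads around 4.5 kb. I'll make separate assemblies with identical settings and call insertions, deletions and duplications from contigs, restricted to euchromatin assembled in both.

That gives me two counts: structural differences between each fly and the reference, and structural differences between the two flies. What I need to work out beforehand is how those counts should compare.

The counts depend on how much history separates the genomes. The stock and the reference carry independently sampled haplotypes, so they will differ by many transposable element insertions, plus deletions and tandem duplications. Two males from a long-inbred stock carry nearly identical haplotypes, differing only through residual segregating variation and recent mutations.

Could the library preparation add enough false variants to close that gap? Tagmentation followed by ligation may occasionally join unrelated fragments. To enter a contig, though, a false junction would generally need support from several reads and would have to outcompete the correct sequence. Chimeras form at essentially random positions, and without PCR each remains a single molecule giving one consensus read. It would face roughly 60-fold correct coverage on the autosomes, or 30-fold on the male X, so the assembler will discard it. Chimeras should not materially affect either count.

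Reads of about 4.5 kb will not span many full-length transposable elements, so some insertions will fall at contig breaks and go uncounted. That lowers the totals without changing their order. Restricting calls to euchromatin assembled in both flies keeps a gap in one assembly from being scored as a difference.

As a rough estimate, each fly should show many hundreds to a few thousand structural differences from the reference, depending on the size cutoff. The two totals should be similar, with most calls matching in position and type. Between the flies, I expect roughly a handful to some tens, made up of residual variation and occasional assembly errors, or more if a block of the genome has stayed polymorphic, in which case the calls will cluster there.

The fly-to-fly count should therefore be far smaller than either fly-to-reference count, probably by a factor of ten or more, with the two flies sharing nearly all their differences from the reference.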